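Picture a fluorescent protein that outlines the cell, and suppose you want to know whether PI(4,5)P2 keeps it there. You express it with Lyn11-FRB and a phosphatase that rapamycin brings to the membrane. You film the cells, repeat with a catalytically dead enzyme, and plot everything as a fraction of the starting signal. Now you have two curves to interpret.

Measure your protein with and without Lyn11-FRB before you trust either curve. The anchor alone can shift protein off the membrane. Would your dead enzyme warn you? No, because those cells have the anchor as well. Would your plot? No, because you defined every starting point as one.

So set up protein alone, protein with anchor, and the full system, keeping expression, total DNA and timing alike. Divide mean membrane intensity by the sum of the membrane and cytosolic means, multiply by 100, and compare those numbers as they stand. The closer the anchor pushes you toward free EGFP, the less release you can detect. We have evidence for only one protein, so yours may be unaffected.

Then challenge any negative answer by a route that needs no anchor. Express constitutively active 5-phosphatase IV for some 14 hours, with inactive-enzyme and no-enzyme controls. In sister wells, a PI(4,5)P2 sensor should leave and a phosphatidylserine sensor should remain. If only the active enzyme removes your protein, you have support for lipid dependence, although you have not shown direct binding.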